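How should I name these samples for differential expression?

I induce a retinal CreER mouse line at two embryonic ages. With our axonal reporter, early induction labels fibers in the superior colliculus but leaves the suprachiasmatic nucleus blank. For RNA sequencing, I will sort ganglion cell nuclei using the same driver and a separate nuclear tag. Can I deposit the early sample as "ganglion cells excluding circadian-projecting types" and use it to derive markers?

That name needs evidence you do not yet have. The blank nucleus could mean that circadian-projecting cells escaped recombination, or that your axonal reporter expresses poorly in them. In the second case, the nuclear tag could still collect them, and their transcripts would end up among the markers of a population said to exclude them. More replicates would repeat the mistake.

Start by testing the axonal reporter under conditions known to recombine those cells, using a suitable induction age or Opn4-Cre. It should clearly fill their fibers in the suprachiasmatic nucleus. If it cannot, disregard your negative result.

Then redo the early induction with an axonal reporter at another locus, matching driver, dose and timing. Make sure any new fibers arrive from the optic chiasm, since local labeled neurons can mimic input. Staining your sorting line for melanopsin is a useful additional check.

If either line reveals those cells, treat the sample as mixed. Keep your proposed name only if validated reporters support it. Meanwhile, name samples by driver and induction age.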